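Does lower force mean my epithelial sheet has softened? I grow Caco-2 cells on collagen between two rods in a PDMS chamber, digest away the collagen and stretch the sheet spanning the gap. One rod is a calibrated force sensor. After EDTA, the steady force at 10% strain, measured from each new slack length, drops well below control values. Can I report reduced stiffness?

**Best answer:** Yes. Static readings become uninformative when cells share their load with a much stiffer PDMS membrane. In that setting, recoil time against a cell-free baseline can reveal damage, although experience is mixed and it needs checking on each device. You digested the support, so your sheet carries the measured force alone. Subtract the sensor's zero, divide steady force by sheet width and strain, and compare this stiffness across replicate treated and control sheets. Inspect for tears or peeling at the rods, since either would also lower the force.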